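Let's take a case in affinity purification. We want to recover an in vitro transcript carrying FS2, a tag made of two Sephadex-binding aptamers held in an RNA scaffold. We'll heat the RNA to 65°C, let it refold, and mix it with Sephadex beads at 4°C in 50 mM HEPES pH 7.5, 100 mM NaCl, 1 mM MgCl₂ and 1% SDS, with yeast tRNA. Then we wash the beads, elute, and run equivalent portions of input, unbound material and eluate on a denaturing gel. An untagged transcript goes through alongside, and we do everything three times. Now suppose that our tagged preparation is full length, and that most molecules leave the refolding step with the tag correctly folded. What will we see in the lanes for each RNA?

We should see a full-length band in the input for both RNAs, but a substantial eluate band only for the tagged one. Its unbound lane will be correspondingly weaker, though not empty, because some molecules are misfolded and capture is never complete. The untagged transcript will appear in the unbound lane at nearly input strength, with little or none in the eluate. The yeast tRNA, if our stain reveals it, will run low on the gel in the input and unbound lanes.

We might wonder about the 1% SDS, since it would ruin most purifications that rely on a protein. To do the same here, it would have to unfold the aptamers or cover their binding sites. SDS unfolds proteins by associating with their hydrophobic regions, but RNA is a polyanion that repels the detergent, and its base pairing and stacking survive. Sephadex is neutral, hydrophilic dextran, which gives SDS little to coat. The micelles will take up some magnesium, but the hundredfold excess of sodium competes for their surface, and they do not strip it away as a strong chelator would. SDS can also turn cloudy in the cold, which does not denature the RNA. With no protein on either side of the interaction, we expect binding to persist.

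Across our three repeats, the exact yield will vary, but the pattern should be the same, with FS2 bringing its transcript into the eluate and the untagged RNA staying behind in solution.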